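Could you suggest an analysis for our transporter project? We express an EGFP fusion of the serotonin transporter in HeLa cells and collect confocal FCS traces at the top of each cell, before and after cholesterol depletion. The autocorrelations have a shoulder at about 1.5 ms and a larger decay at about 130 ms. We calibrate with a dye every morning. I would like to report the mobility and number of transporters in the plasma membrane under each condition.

Establish what the shoulder is first, because your surface counts depend on it. It is too quick for lateral membrane diffusion, which makes EGFP blinking the tempting explanation. But your detection volume reaches well into the cell, where transporter on internal membranes can move through it. A blinking fit would exaggerate the dark fraction and credit those molecules to the surface.

I would begin with this function:

G(τ) = (1/N)[1 − T + T exp(−τ/τT)] × [(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)√(1 + τ/(s²τfast)))] + G∞

N is the apparent particle number, f is the fast share of the diffusion amplitude, and G∞ is the baseline. T and τT cover photophysics. Start τT at 5–10 µs and hold it far below τfast. Take the axial-to-lateral ratio s and lateral radius w₀ from your morning calibration, and convert each diffusion time with D = w₀²/(4τD).

Support for this interpretation comes from transiently expressed adrenergic receptors, so verify it on a few of your cells before processing everything.

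1. Record again with the pinhole twice as wide. This matters most, since diffusion takes longer across a larger volume while blinking hardly changes. If the shoulder stays put, model it as photophysics.
2. Refit with an exponential in place of the 3D term and compare weighted residuals. Adjusted R² can pick the wrong model.
3. Lower the focus into the cytoplasm. An internal pool should give a higher f with both D values unchanged.
4. If you can make an externally tagged construct, label it with a membrane-impermeant dye. Most of the fast amplitude should disappear.
5. Blot cytosolic and membrane fractions for GFP. Finding only full-length fusion, all in the membrane fraction, argues against cleaved EGFP.

If these agree, report "fast intracellular diffusion" without claiming a particular carrier. Use τslow for surface mobility. You can estimate the surface number as (1 − f)N, provided both populations are equally bright.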